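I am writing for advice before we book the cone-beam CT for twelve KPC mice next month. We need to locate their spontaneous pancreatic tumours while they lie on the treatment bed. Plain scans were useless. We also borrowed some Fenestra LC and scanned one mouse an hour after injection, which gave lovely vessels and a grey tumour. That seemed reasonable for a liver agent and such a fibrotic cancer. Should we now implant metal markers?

Before resorting to surgery, repeat that scan with a 24-hour wait. Poor perfusion limits early delivery, yet Fenestra LC goes on accumulating in these tumours, and by the next day parts can be as bright as liver.

1. Pick a few mice with tumours confirmed by ultrasound and give the supplier's dose intravenously. This pilot matters because the evidence so far is scant and descriptive.
2. Image the following day at about 60 kV, 0.8 mA and 1440 projections, which delivers roughly 6 cGy.
3. Identify the bright liver and spleen anatomically, use kidney to judge low uptake, and find the separate, unevenly enhanced mass.
4. Draw around all of it, since darker areas can be tumour too. Remember that adjacent diseased pancreas might also enhance.
5. Confirm the position by ultrasound or dissection, and confirm uptake by imaging the removed tumour next to those three organs.

If the pilot works, do the same for the cohort. Look before redosing at later sessions, because one injection can serve for six days or more, with the rim eventually showing best.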